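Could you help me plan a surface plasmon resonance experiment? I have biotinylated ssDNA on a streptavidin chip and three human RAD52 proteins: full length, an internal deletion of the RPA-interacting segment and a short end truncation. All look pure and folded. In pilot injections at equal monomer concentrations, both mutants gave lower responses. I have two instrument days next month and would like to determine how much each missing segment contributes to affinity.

Sort each protein into its open and closed rings before your booking, then inject matching forms. Both kinds of deletion can increase the share of closed rings, which may bind ssDNA some ten times more weakly and are not stimulated by RPA. A sensorgram blends the two populations, and SDS-PAGE, intact mass and CD give no warning.

Start by finding out whether you have mixtures, since reports conflict and you may have closed rings alone. Apply a 0.2–0.6 M NaCl gradient on Resource S in 25 mM HEPES pH 7.0 with reductant. Expect open rings first, but get electron microscopy class averages because your constructs differ in charge.

Where both occur, record their proportions and separate them with a five-column-volume salt hold at the first peak. Gel-filter the pools individually and recheck them shortly before use.

On the chip, give priority to the three open pools at equal nominal ring concentrations, allowing ten subunits per ring. If the affinities converge, the segments probably govern ring opening. Any remaining gap suggests a further role worth testing directly.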